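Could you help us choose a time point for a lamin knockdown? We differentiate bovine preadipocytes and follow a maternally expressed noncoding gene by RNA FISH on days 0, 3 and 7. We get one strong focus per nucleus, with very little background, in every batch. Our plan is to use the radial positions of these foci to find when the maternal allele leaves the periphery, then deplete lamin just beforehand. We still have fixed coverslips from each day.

Before choosing a day, establish that the focus sits on the gene. Clean, reproducible foci can also form away from a locus, so you could end up timing the knockdown to a change in where RNA accumulates.

1. Take undenatured coverslips from all three days. Apply a biotinylated probe and develop with tyramide to preserve the RNA signal through denaturation. Include an RNase control and, ideally, a transcript known to remain at its locus.
2. Permeabilize briefly, denature, and add a locus DNA probe in a second colour.
3. Collect confocal stacks. Where both alleles are visible, compute d = √(Δx² + Δy² + Δz²) in micrometres between the centres of the focus and its closest allele.
4. Plot the distances by day and count those within your resolution cutoff, roughly 1 µm for three 0.28 µm steps.

If the signals consistently coincide, choose your day from the tagged allele's DNA positions. If many are separated, do not assume the closer allele is maternal. Validate a tightly linked transcript with independently established imprinting and use that tag instead.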